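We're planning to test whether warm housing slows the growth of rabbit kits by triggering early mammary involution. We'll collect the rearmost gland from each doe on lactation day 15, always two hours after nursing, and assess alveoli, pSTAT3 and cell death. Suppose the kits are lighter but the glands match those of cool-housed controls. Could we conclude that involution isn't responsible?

People will ask whether gland fullness distorted the histology, but your fixed interval after nursing controls that timing.

The weak point is the step from one contributor to the entire supply. If contributors can drop out individually, finding one intact doesn't account for a shortfall. Kits feed along the whole row of teats, so regression further forward could leave them hungry and your sections normal. You'd risk dismissing involution too soon.

In mice, thoracic #3 glands can involute prematurely while the commonly examined #4 glands show normal markers. That finding has a narrow evidence base and no known cause, so in rabbits it is a reason to check, without telling us which gland might fail.

Your supposed result would support only "involution was not detected in the rearmost gland". To say more, inspect all pairs, record which are suckled, and collect a thoracic gland from every doe, plus any that look abnormal. Run identical assays on each, against controls from the same position.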